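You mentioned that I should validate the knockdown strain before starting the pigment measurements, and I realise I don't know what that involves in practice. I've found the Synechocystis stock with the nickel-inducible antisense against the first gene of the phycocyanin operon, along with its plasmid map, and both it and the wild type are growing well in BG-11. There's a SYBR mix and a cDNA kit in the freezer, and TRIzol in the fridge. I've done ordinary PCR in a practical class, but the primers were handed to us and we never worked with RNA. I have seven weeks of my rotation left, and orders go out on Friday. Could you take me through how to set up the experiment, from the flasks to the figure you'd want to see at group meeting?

Validation means showing that nickel lowers the target mRNA, cpcB, in your antisense strain but not in the wild type. I'd use RT-qPCR and allow four weeks, leaving three for pigments.

- By Friday, design primers in Primer-BLAST for cpcB, its neighbour cpcA, and the references rnpB and petB, aiming for 80 to 200 bp products and melting temperatures near 60 °C. Use the map to put the forward cpcB primer well inside the antisense region and the reverse wholly beyond it, even if that is past the end of cpcB. With both inside, you'd measure the antisense too. With both downstream, you could miss knockdown, because RNA there can survive cleavage at the binding site. This may not hold in Synechocystis, so check against a second, downstream cpcB pair, or cpcA if there's no room. Order a DNase kit, 0.1 mm beads, qPCR plates and RNase-free supplies. Check that you have chloroform, nickel salt and random hexamers.
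- In week one, confirm the construct by PCR and practise extracting RNA, with a colleague supervising TRIzol work in the fume hood. Test primers on a cDNA dilution series, looking for 90 to 110% efficiency and one melt peak.
- In week two, grow three independent cultures per strain to OD730 0.4. Split each and add nickel to one half, using your lab's dose or starting at 5 µM. Keep lighting identical, since it affects phycocyanin. After 48 hours, quickly pellet 20 ml cold and freeze at -80 °C.
- In week three, bead-beat the 12 pellets in 1 ml TRIzol each, follow its protocol and treat with DNase. Look for 260/280 near 2.0 and sharp ribosomal bands on a gel. Reverse transcribe 500 ng each, including controls without enzyme to reveal leftover DNA.
- In week four, run tenfold diluted cDNA in triplicate, with water blanks. Average the wells and subtract the mean reference Ct from the target Ct to get ΔCt. Uninduced minus induced ΔCt gives each culture's log2 fold change.

For group meeting, plot those three values and their mean for each strain, keeping each primer pair separate. Wild type should sit near zero, and -2 means 75% knockdown at that site. Add whole-cell spectra taken at harvest, because antisense can block translation, so a smaller 625 nm peak is encouraging even with unchanged mRNA. If neither moves, try a nickel dose series and longer induction.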